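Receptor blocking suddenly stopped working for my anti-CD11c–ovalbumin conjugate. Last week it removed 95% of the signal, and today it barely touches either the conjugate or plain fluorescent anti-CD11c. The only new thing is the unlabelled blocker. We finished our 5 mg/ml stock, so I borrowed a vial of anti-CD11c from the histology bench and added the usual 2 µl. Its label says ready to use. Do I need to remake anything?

No, your conjugate is very likely fine, and you just need a proper blocker. Ready-to-use histology antibodies are prediluted for staining, often to around 1 to 20 µg/ml. Your usual 2 µl delivered 10 µg, whereas today's probably delivered a few tens of nanograms at most. The failure to block plain fluorescent anti-CD11c points the same way.

The borrowed antibody may also recognise a different epitope, only denatured CD11c, or another species' protein. Adding more is therefore unlikely to help, and would expose your cells to its preservative and any detergent.

Get purified, unlabelled antibody of your original clone. Match the mass, since many stocks come at 0.5 or 1 mg/ml and you would need 20 or 10 µl. Preincubate for 20 to 30 minutes on ice, then add the conjugate without washing.

Run both reagents with and without the new blocker:

- If both signals drop by about 95% again, carry on as before.
- If neither drops, recheck the blocker's clone and concentration.
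- If only the conjugate resists, check it for aggregation or ovalbumin-mediated binding.

If you have any unconjugated antibody left from making the conjugate, that is an ideal blocker and would let you repeat the experiment today.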